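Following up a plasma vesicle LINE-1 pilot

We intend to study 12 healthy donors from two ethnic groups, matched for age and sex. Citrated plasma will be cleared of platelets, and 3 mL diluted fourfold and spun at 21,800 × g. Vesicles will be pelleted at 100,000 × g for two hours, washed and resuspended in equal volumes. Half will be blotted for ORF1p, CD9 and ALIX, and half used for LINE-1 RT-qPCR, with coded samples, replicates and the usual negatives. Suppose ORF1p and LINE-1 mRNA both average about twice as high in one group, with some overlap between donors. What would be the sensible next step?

Repeat the comparison in a larger, independent cohort, with ORF1p and LINE-1 mRNA per millilitre of plasma specified in advance as the outcomes. Use the pilot's variability to set the sample size, and plan for a difference smaller than twofold, because striking pilot estimates often shrink.

With about six donors per group and overlapping values, one or two high donors could drive the averages. Agreement between protein and RNA is encouraging, but both come from the same pellets, so it is not independent replication.

Could equal plasma volumes simply have yielded more vesicles in one group? Identical processing of coded samples gives no reason for technical losses to follow ethnicity, and a true difference in vesicle abundance would still mean more circulating vesicle LINE-1. Your CD9 and ALIX bands already indicate whether that reflects more vesicles or more cargo in each, so report those ratios alongside and keep the design.

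Match again for age and sex, and record smoking, body mass index and recent inflammation, so that any confirmed difference can be interpreted.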